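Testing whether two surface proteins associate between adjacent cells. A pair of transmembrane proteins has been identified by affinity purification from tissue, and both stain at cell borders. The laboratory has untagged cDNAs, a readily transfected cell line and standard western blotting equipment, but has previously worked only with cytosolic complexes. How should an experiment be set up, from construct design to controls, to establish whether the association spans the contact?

Express each protein in a separate cell population, co-culture them and co-immunoprecipitate, so that any complex formed in culture should span a contact.

- Add different tags, such as FLAG and HA, to the cytoplasmic tails, avoiding terminal PDZ-binding motifs. Confirm surface delivery by biotinylation.
- If the proteins share cells in the tissue, also prepare bait cells coexpressing Myc-tagged partner, since the bait may need partner in its own membrane. Only the neighbour's HA-tagged partner then reports association across contacts.
- After 24 hours, wash, detach without trypsin, mix 1:1 and grow to confluence overnight.
- Lyse on the dish in 1% Triton with 1 mM calcium and EDTA-free inhibitors. Immunoprecipitate for two hours, and elute at 70°C to limit aggregation.
- Include separately grown cells mixed at lysis, the key control for binding in the lysate, plus cotransfected cells, an irrelevant membrane bait and a known trans pair.

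Signal well above the lysate mix supports association across contacts. If there is none, crosslink with 1 mM DTSSP before lysis or test for mixed-cell aggregation.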